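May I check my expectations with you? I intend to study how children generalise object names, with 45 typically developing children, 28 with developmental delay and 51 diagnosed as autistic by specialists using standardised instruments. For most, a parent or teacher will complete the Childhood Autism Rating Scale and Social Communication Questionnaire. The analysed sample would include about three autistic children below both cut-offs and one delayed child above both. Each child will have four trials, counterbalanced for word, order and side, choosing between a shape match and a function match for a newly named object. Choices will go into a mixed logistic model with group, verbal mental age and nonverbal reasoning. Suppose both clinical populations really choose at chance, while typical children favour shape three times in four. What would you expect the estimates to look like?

I'd expect fitted probabilities of choosing shape near 0.75 for typical children and 0.50 for both clinical groups. With typical children as the reference and covariates centred, that means an intercept near 1.1 log odds and two group coefficients near −1.1, or odds ratios of about one third. The contrast between the clinical groups should be near zero.

Those figures follow from odds of three to one against even odds. With four trials per child, I'd put the standard errors of the contrasts at roughly 0.25 to 0.3, so both differences from typical children should usually be clear. Substantial variation between children would make the mixed model's coefficients somewhat larger and less precise. The covariates should contribute little unless they predict choices within groups, although they will widen the intervals if they differ much between groups.

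What about the four children whose questionnaires disagree with their diagnoses? If they belong in the other clinical group, nothing changes, since both populations choose at chance. Even if all three autistic children behaved like typical children, their group's mean would move only from 50% to about 51.5%. The one delayed child could similarly add about one percentage point. Both shifts are smaller than sampling error and tiny beside a 25-point gap. Specialist diagnosis is also better evidence than a questionnaire cut-off, so I would keep all four in their diagnosed groups.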